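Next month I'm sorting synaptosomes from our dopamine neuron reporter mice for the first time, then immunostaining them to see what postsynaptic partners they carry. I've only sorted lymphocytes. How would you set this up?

I'd follow the Herzog lab's fluorescence activated synaptosome sorting method, which suits dopamine terminals. Your main new problem is that scatter gates won't reliably exclude doublets, which can look like synaptic partners.

1. Prepare fresh striatal synaptosomes in 0.32 M sucrose, purify on a sucrose or Ficoll gradient, and keep them cold. Minimize pelleting and delays, which create aggregates that survive dilution. Include a reporter negative mouse for gating.

2. Use a 70 µm nozzle and well filtered sheath. Trigger on a membrane dye such as FM4-64, since these particles scatter weakly. That suits GFP, but tdTomato needs a better separated dye.

3. Run buffer with dye alone, then a dilution series. Sort where event rate tracks dilution while fluorescence stays constant. Expect a few percent positives at most, and reanalyze for purity.

4. Spin the sorted material directly onto polylysine coated coverslips, since pelleting in tubes loses much of it. Fix after attachment, because formaldehyde clumps suspended synaptosomes and can create false partners. If you must fix in suspension, pilot the crosslinker EGS (2 to 2.5 mM in PBS, 10 minutes, then 50 mM glycine) with your antibodies.

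5. Stain for tyrosine hydroxylase with D1 or D2 receptors, PSD-95 or gephyrin. Include VGLUT1, because PSD-95 may belong to an attached glutamatergic terminal. Many dopamine terminals lack a classical postsynaptic density.

6. Estimate chance pairing by shifting one image channel. To detect sticking during preparation, homogenize differently labeled tissues together and count mixed pairs.

Book a pilot session first to check reporter brightness. If it's dim, Cre dependent synaptophysin-GFP concentrates signal in terminals, but a virus needs three to four weeks, so check now.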